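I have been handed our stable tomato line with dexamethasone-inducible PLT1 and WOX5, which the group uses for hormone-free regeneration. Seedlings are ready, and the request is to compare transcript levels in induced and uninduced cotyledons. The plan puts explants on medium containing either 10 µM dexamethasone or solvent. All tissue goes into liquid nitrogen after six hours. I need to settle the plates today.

I will put the dexamethasone in the medium, as written. That causes trouble when tomato explants must yield plants, because weeks of exposure give masses of structures that arrest as globules. For that job I would place an alginate bead loaded at 10 µM on the upper surface, over inducer-free medium, to get fewer embryos that can mature. But these samples are frozen at six hours, before any embryo exists, and broad exposure suits RNA extraction. I will pour both sets, match their solvent content and harvest them together.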